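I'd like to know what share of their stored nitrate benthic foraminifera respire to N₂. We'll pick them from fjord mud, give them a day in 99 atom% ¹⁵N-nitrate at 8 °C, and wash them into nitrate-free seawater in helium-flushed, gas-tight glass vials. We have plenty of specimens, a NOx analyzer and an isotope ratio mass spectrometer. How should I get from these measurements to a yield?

Escaping gas is the usual fear in such work, but your vials take care of that. Think instead about the fact that your specimens arrive already stocked with the substance you mean to label. A short feeding tops up such a reserve without necessarily replacing it, and the older part goes on to make product that a tracer assay overlooks.

For you, fjord nitrate will count toward the decline in the store while adding no excess ¹⁵N to the gas. A simple ratio would understate respiration and suggest that nitrogen goes elsewhere. I can't say by how much in foraminifera, but in diatoms even starving and reloading can leave labeling near one half.

So build the calculation on the store's measured ¹⁵N fraction. Sacrifice at least three groups of washed specimens at the outset, extract by freeze-thaw cycles, and subtract nitrate carried in adhering water. Run part of each extract for total nitrate. In the rest, remove nitrite, reduce nitrate with cadmium, convert the resulting nitrite to N₂ with sulfamic acid, and measure its ¹⁵N. Labeled nitrate over total nitrate gives f. For the incubations, add the excess ²⁹N₂ formed to twice the excess ³⁰N₂, and divide by f times the drop in total stored nitrate. Use that yield to judge whether anything is missing.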